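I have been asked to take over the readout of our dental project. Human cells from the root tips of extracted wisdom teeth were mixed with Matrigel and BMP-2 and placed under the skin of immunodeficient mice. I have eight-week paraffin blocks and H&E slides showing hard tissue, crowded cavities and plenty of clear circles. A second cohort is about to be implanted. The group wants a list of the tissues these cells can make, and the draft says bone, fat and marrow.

Before fat stays on that list, I have to stain the circles for perilipin and lipid. An adipocyte emptied by solvents and a pocket of lingering Matrigel can look alike on H&E, even at eight weeks, so counting circles could give these cells a lineage they never produced.

Perilipin will work on my blocks. Oil Red O will not, since the lipid is gone, so I will freeze part of every new graft. Both stains need a fat pad processed identically, or a blank result tells me nothing. A perilipin-positive rim backed by lipid staining earns the name adipocyte. Double negatives go down as non-adipocytic spaces, probably residual matrix. For now, they are clear spaces of undetermined identity.

The crowded cavities could simply be inflammation. With a mouse femur alongside, I will look for erythroid, granulocytic and lymphoid precursors, megakaryocytes and sinusoids holding red cells. Endomucin-positive vessels and CXCL12-positive stroma would help. Fresh grafts will go to flow for lineage-negative, Sca-1-positive, c-Kit-positive cells, with CD34 and CD16/32 to resolve myeloid and erythroid progenitors. I will ask for harvests at two days and at one, two, four and eight weeks, to see whether neutrophils and macrophages fade while progenitors stay. Late progenitors might be only about one cell in a thousand, so I need plenty of events.

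Origin comes last. I will pair a human nuclear marker with osteopontin for bone, and with collagen II in the one- and two-week grafts, before bone replaces any cartilage. Mouse-specific CD45 should mark the blood cells as the host's. Only tissue with confirmed identity and human origin goes on our list.

The gel explanation rests on exclusion in one graft system, and some ossicles hold real fat, so my stains must decide. Finding none would not prove these cells incapable of making it. Without long-term reconstitution assays, my strongest word for the cavities is "marrow-like."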